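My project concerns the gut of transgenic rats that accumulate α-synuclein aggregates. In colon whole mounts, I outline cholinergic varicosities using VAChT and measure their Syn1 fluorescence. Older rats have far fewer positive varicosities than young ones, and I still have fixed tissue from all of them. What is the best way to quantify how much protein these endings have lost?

Counting Syn1-positive endings is customary, but it may overstate loss because aggregation could obscure that antibody's target, residues 91–99. Stain neighboring pieces from each rat with Syn1 or a C-terminal antibody, alongside VAChT. Average background-subtracted intensity per rat and compute 100 × (1 − older mean / younger mean) for each antibody. Give both values priority over counts, which can disagree sharply. A shared decline supports true depletion. Extra loss with Syn1 alone suggests masking without proving it, so avoid calling those varicosities empty.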